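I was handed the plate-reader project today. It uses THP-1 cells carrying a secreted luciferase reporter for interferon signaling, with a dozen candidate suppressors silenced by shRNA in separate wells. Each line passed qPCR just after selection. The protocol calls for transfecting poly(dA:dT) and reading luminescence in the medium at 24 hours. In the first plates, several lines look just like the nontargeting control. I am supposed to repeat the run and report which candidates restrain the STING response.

A quick report would label those lines "no effect" when some may no longer have been knocked down at the reading. Stimulation can restore a silenced transcript, partly or entirely, within a day. Luminescence would not reveal that, and extra wells would only make the misleading answer more precise. Checking inducibility in the control line will not protect me either, because the target can hold steady there while recovering in the hairpin line.

Above all, then, I need to keep the cells. I will run every line with mock treatment and DNA, sample the medium, and immediately extract RNA from those same wells. In each sample I will measure the target, IFNB1 and a stable reference.

ΔCq is the gene's Cq minus the reference Cq. For each target, I will compute R = 2^−(ΔCq_knockdown − ΔCq_control), once for mock wells and once for stimulated wells. If R went from 0.25 to 0.85, say, a 75% knockdown would have dwindled to 15%. Across independent runs, I will test the shRNA-by-stimulus interaction on ΔCq for the target and IFNB1, and plot all groups relative to mock controls to see which line shifted.

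Any null with R nearing 1 gets marked inconclusive. Those candidates need a knockout or an acute inhibitor, since neither relies on RNA interference. I will also overexpress them, expecting a true suppressor to dim the reporter. To keep using their hairpins, I would have to track mRNA and protein across times and doses, looking for lasting depletion with a measurable, unsaturated signal.

Where protein stays depleted throughout, I should consider saturation, bypass, redundancy or simply no role. Before naming STING, I need cGAMP or STING-knockout cells, because poly(dA:dT) can also engage RIG-I.

I may find no rebound at all. The evidence is slim and covers only mRNA. If I do see it, I cannot assume interferon feedback, since impaired silencing or transfection itself could be responsible.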